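When does a bigger reading not mean more of something?

Geneticists can find extra Neanderthal ancestry in stretches of the human genome that are rarely reshuffled, as though selection had favoured it. The probable explanation is that fragments stay longer there, and the software catches long fragments while missing short ones.

Microbiologists rank surfactant producers by the halos their colonies make in a mist of oil. Yet the strain with the most potent extract can lose, probably because its poorly soluble product barely leaves the colony. Both scores seem to reward a side property, whether length or reach.

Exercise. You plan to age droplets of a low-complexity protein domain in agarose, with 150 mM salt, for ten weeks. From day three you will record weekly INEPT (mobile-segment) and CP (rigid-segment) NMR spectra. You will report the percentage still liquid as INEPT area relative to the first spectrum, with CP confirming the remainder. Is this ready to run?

Solution. The calculation compares ages as though each molecule always contributed equally. Where a side property increases that contribution, the samples with most of it are overcounted. Mobile protein here corresponds to true ancestry or potency, and speed of motion to fragment length or reach. If motion quickens with age, you will overstate the liquid, perhaps reporting more than 100%.

INEPT can indeed dip slightly and then grow, with narrowing lines, even after CP plateaus. Solid has accumulated, but the remaining liquid protein probably tumbles faster. Support is limited and laboratories disagree, so revise the plan to check your construct.

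Start at packing and sample repeatedly for two days. Solid can form within hours, so never define the first point as wholly liquid. Give INEPT and CP separate curves through week ten. Measure proton and carbon transverse relaxation times, then divide each INEPT area by exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays, before comparing mobile populations.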